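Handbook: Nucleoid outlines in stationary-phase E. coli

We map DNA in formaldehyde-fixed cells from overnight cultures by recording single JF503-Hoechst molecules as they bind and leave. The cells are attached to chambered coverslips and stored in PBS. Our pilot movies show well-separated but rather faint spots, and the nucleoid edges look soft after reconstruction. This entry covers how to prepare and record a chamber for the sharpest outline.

1. Permeabilise in 0.5% Triton X-100 for 45–60 minutes and wash, so that the probe can reach the DNA.
2. Replace the PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, setting pH 8.0 last. This step matters most. Binding supplies the blinking, so PBS seems sufficient, but expect roughly twice the signal in this mixture. Binding times stay similar, so thiol-induced blinking is no reason to omit MEA. No oxygen scavenger is required.
3. Raise the probe from 400 pM towards 800 pM, stopping before spots overlap and spoil the fits.
4. Collect 10,000–15,000 HILO frames at 1–5 kW/cm². Use 20–30 ms exposures to suit the brief binding.
5. Image one field in both buffers at identical settings, with three washes between, because the evidence covers only whole recipes in fixed E. coli. Compare photons per frame and nearest-neighbour (NeNA) precision.
6. Confirm similar event durations and a steady localisation rate, since shorter events could signal induced blinking. Merge consecutive localisations only afterwards, because merging pools photons across frames.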